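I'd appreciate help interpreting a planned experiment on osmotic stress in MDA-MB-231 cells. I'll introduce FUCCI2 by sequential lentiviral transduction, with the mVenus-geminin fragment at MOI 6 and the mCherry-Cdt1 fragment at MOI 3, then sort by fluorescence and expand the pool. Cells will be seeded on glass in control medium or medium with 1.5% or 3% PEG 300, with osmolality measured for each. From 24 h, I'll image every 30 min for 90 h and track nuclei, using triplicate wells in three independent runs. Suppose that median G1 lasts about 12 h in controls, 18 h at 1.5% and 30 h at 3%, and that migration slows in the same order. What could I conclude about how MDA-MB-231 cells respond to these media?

My first question is whether the reporter could create this difference. Multiple integrations and sorting might shift the pool's baseline behaviour, but the fragments are designed as degradation tags, and every condition uses the same pool. That error would fail to cancel if stress altered fluorescence enough to move the apparent phase boundaries. I could imagine a shift of an hour or two, but hardly 6 or 18 hours, especially if I time G1 from division to geminin appearance.

Next I wonder whether I am tracking equivalent cells. Long G1 phases are more likely to outlast the recording, so counting only completed ones would shorten the stressed medians most. That would understate the effect, and 90 hours is adequate for a 30-hour median if unfinished phases are treated as censored.

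PEG also changes more than osmolality, but at this size and concentration it raises viscosity only roughly a tenth, too little to impede crawling appreciably.

I would conclude that these hyperosmotic media prolong G1 in MDA-MB-231 cells, by about 1.5-fold and 2.5-fold, and slow migration in a dose-dependent way. Osmotic stress is the likeliest cause, which a matched sorbitol condition could confirm. The data would not establish that either response causes the other.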